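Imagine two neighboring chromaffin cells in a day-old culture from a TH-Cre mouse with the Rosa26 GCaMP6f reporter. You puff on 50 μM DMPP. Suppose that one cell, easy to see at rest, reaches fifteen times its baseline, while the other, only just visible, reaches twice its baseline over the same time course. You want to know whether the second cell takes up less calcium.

Many of you will say yes, because dividing by baseline should have taken care of brightness. But that division removes expression only if most of the baseline comes from the indicator. The cell's own glow stays in the denominator, even after you subtract the empty dish.

You should expect this pair with TH-Cre. The labeling is patchy, and the barely visible cells give ratios seven or eight times smaller on a normal time course. Too little GCaMP6f is a reasonable suspect. So far, though, lower resting calcium with a smaller rise has not been excluded.

So ask each cell how bright it can get. After DMPP, add ionomycin and high calcium, and subtract the signal of reporter-negative cells from all your readings. If the faint cell has a far lower ceiling, and DMPP took both cells a similar fraction of the way there, the evidence favors weak expression.

Until then, report them as high and low basal fluorescence cells. For your next experiment, use Sox10-Cre, which labels the whole chromaffin population and gives large responses consistently.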